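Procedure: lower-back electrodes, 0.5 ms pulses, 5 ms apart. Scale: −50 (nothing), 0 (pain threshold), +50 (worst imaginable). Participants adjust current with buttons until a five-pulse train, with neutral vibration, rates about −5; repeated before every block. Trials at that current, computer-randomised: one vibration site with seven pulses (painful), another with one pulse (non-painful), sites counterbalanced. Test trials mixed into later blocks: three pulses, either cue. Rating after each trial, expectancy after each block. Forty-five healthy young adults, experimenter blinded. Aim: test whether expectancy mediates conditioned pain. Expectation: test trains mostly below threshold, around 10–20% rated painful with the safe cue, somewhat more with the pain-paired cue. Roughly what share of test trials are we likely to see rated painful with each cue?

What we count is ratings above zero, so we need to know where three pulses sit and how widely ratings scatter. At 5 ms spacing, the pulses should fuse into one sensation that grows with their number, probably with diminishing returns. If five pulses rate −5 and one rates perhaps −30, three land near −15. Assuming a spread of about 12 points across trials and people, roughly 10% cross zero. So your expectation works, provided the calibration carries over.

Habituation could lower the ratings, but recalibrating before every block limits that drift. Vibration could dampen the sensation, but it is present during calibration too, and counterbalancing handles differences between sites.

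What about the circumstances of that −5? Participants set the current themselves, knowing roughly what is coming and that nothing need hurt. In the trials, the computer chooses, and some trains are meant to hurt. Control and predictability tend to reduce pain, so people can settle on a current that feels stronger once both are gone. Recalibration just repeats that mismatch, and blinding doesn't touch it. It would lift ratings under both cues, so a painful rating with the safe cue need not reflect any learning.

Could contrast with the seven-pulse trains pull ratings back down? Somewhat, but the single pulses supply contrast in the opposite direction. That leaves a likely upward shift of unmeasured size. The forecast depends on whether that shift merely eats into the margin or carries the typical rating past zero. If it does the latter, we stop counting the upper tail of the distribution and start counting its bulk. My −15 was only an assumption, so I can't treat it as a barrier.

The stated facts leave both outcomes open, and only experimental evidence on button-set thresholds decides between them. Such settings tend to prove too strong at test, by enough to outweigh both aiming at −5 and dropping to three pulses. Ratings typically settle a little above threshold. That knowledge rests on a small base, and it does not establish whether control, predictability or sensitisation from the painful trains is responsible.

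So I would expect about three test trials in four to be called painful, with the pain-paired cue perhaps ten percentage points above the safe one. The contrast between cues can still reveal conditioning, but you should not describe these stimuli as subthreshold. Rehearse the full sequence in several people first, including the seven-pulse trials, and compare their test ratings with the −5 they chose. That gap will tell you what correction your own setup needs.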